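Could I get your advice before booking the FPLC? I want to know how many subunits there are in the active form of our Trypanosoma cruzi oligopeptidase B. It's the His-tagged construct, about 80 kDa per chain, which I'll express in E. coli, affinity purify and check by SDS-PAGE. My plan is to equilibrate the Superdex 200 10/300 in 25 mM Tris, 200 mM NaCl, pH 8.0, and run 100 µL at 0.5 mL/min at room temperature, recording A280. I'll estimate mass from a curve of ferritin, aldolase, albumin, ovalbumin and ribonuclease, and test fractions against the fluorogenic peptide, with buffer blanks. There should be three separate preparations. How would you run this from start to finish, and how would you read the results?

My first thought is that gel filtration measures hydrodynamic size, so I should ask whether shape could make me miscount subunits. For an 80 kDa monomer to pass as a 160 kDa dimer, its Stokes radius would need to be roughly a quarter larger than that of a typical globular protein. Oligopeptidase B has a compact fold, a catalytic domain capped by a beta propeller, and neither domain opening nor a short tag is likely to add that much. Sticking to the resin could make it look too small, but 200 mM NaCl should largely suppress ionic interactions.

I'd therefore go ahead and book. I'd purify without serine protease inhibitors, confirm the 80 kDa band, and spin the sample hard before loading roughly 100 to 200 µg in your 100 µL. After equilibrating with two column volumes, I'd measure the void with blue dextran and run the standards under identical conditions. Then I'd plot Kav, which is (Ve − V0)/(Vt − V0), against log mass. Each run takes about 50 minutes. I'd collect 0.25 to 0.5 mL fractions, allowing for the delay between detector and collector, dilute them enough to give linear initial rates, subtract the blanks, and run a gel across the peak.

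To read the results, I'd overlay activity on A280. A monomer should elute a little ahead of albumin, a dimer near aldolase at 158 kDa, and a tetramer between aldolase and ferritin. Material in the void is probably aggregate. I expect a dimer, and if activity and the 80 kDa band coincide near 160 kDa in all three preparations, I'd report that the active recombinant enzyme behaves as a homodimer under these conditions. Only an intermediate mass, or a peak that shifts with loading concentration, would send me to light scattering or analytical ultracentrifugation.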